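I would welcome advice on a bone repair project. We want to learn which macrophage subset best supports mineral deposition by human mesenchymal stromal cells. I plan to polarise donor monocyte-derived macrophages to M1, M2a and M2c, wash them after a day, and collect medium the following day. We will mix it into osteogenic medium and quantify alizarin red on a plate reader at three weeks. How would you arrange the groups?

Conditioned medium records one interval of secretion, and yours would begin only after the first day's output had been thrown away. That choice matters in dermal fibroblast collagen gels. There, first-day medium from a human monocytic line gives subset-specific compaction, while post-washout medium gives no clear differences. Donor macrophages and mineralisation may behave otherwise, but you should check before interpreting a tie.

1. From each donor, collect medium at 24 hours, wash, and collect again at 48 hours. Keep final serum and the proportion of conditioned medium identical across groups.
2. Hold each subset's polarising agents in the incubator for 24 hours without cells. Early medium carries these agents along, and since LPS plus IFN-γ acts directly on fibroblast gels, it could affect your stromal cells too.
3. Compare mineral deposition with early, late, agents-only and unconditioned media. This is the essential experiment. If late medium distinguishes the subsets, carry on with it.
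4. If only early medium does, and agents alone do not mimic it, assay the secreted factors in three early batches. Mix purified factors at each subset's mean concentrations, leaving out the agents. This is workable for compaction and worth trying for bone. The mixture will lack vesicles, lipids and any protein you leave unmeasured, and it may not resolve the two M2 subsets.
5. Restore the agents to an aliquot of each mixture, before dilution into osteogenic medium. Use your polarising doses, for example 100 ng/mL LPS with 20 ng/mL IFN-γ for M1, IL-4 and IL-13 at 20 ng/mL each for M2a, and 50 ng/mL IL-10 for M2c. Agreement with early medium counts in the mixture's favour only when the agents alone agree less closely.

Since each run takes three weeks, put both collections and all the controls on your first set of plates.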